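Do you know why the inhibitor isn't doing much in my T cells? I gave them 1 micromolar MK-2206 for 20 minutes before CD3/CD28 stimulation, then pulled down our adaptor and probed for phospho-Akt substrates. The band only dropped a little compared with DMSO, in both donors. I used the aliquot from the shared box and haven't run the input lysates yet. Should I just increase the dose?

Run the inputs before raising the dose, since 1 micromolar usually works, although 20 minutes is on the short side. Blot for phospho-Akt Ser473 and phospho-PRAS40 Thr246, with total Akt.

- If both are strongly reduced, the drug worked and another kinase probably phosphorylates your adaptor. That's my bet, because CD3/CD28 also activates RSK, S6K and PKC, whose sites this antibody can recognise. Try 100 nM trametinib, 100 nM rapamycin or 1 micromolar sotrastaurin, respectively, alone and with MK-2206.
- If they persist, suspect the shared aliquot or short pretreatment. Use fresh stock for an hour at 1 and 3 micromolar, keeping it present during stimulation. Going to 10 risks off-target effects.

Include unstimulated cells next time, since a band that isn't induced may barely change during brief inhibition, and normalise to the adaptor recovered.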